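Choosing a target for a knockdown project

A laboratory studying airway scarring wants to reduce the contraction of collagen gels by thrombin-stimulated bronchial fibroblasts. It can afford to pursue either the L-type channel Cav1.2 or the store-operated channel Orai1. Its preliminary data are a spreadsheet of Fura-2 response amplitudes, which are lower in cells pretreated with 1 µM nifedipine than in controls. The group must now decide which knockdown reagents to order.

Each amplitude in such a spreadsheet is made by subtracting the ratio just before stimulation from the ratio at the peak. In pretreated cells, both readings are taken with the drug present. Nifedipine can itself elevate Ca²⁺ in some fibroblasts, so a low amplitude may reflect a higher starting point or partly emptied stores. Choosing Cav1.2 on this basis risks months spent on an irrelevant channel. Little is known about how widespread the effect is, and it should be measured in the cells concerned.

The first task is to demonstrate voltage-dependent entry. Apply about 50 mM KCl, substituted for equimolar NaCl, followed by thrombin as a check of responsiveness. When thrombin succeeds and potassium fails, Cav1.2 is a poor candidate whatever the spreadsheet shows.

The second task is to observe the pretreatment itself. On new coverslips, image two drug-free minutes and the whole of a five- to ten-minute exposure to 1 µM nifedipine, with parallel vehicle runs. Limit photodegradation by shielding the solution and acquiring short ratio pairs 5–10 seconds apart. Express each cell as ΔR = R − R₀, the background-corrected 340/380 ratio minus its pre-drug mean. Judge this against vehicle and baseline noise, and confirm that the 340 nm signal increases as the 380 nm signal falls.

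Any true rise means that the old amplitudes cannot identify the channel. Subtracting a drug-only curve does not rescue them, because the state of the cells may have changed. A structurally unrelated blocker, itself examined alone, is then required. If the wash-in is flat, add thrombin without removing nifedipine and compare peak and plateau with same-day vehicle, taking coverslips as replicates.

Order Cav1.2 reagents when potassium evokes entry and an otherwise silent blocker diminishes both this entry and the thrombin signal. In other cases, examine store-operated and TRP pathways by Ca²⁺ removal and add-back before committing to Orai1.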